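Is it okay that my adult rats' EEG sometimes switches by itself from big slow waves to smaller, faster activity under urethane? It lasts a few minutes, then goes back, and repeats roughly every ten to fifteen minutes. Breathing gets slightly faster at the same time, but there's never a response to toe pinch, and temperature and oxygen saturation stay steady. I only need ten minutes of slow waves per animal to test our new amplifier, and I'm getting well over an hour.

Yes, that's normal. Rats under urethane alternate spontaneously between slow waves and an activated state, resembling the switch between non-REM and REM sleep. Cycles of ten to fifteen minutes are typical, as is the slightly faster breathing. With no toe pinch response and steady temperature and oxygen saturation, there's no sign that the anaesthetic is wearing off. I wouldn't top up to suppress the switching, since extra urethane risks depressing breathing and you already have far more data than you need.

For the amplifier test:

- Record continuously and pick out the slow wave stretches afterwards. They're easy to spot on a spectrogram as high power at around 1 Hz.
- Trim about 30 seconds either side of each transition, and add up stretches to reach ten minutes, filtering and analysing each separately to avoid artefacts at the joins. If you need one unbroken stretch, take the longest.
- Set the high-pass filter to 0.1 Hz or lower, and choose the gain during slow waves so that the largest don't clip.
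- If you're comparing against the old amplifier, record simultaneously or match the brain state, so that a switch doesn't look like a hardware difference.

Carry on with your usual depth checks, ideally between the stretches you plan to use, because a pinch can itself trigger the faster activity.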